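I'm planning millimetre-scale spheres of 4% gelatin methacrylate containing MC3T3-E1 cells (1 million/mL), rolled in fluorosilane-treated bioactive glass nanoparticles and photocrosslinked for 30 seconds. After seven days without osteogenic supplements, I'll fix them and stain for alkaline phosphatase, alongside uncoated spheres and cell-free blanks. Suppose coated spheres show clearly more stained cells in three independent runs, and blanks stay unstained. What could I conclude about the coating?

A water-repellent shell could in principle restrict nutrient exchange. However, this one is a layer of particles with gaps between them, and serum proteins tend to adsorb and help wet such surfaces. At one million cells per mL, a sphere 2 mm across holds only about 4,000 cells, so demand is low and diffusion distances are short. The shell would need to be nearly sealed to starve them. Substantial death would also tend to reduce the number of stained cells, which is the opposite of the supposed result.

Glass might instead bind the stain or produce a deposit that mimics it. Unstained coated blanks, together with staining located in cells, make that unlikely.

More stained cells could also reflect more cells overall. That does not undermine an effect of the coating, but it determines the wording: a claim that a greater proportion of cells became positive needs a total count, such as a nuclear counterstain.

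The supported conclusion is that the coating reproducibly increases the number of alkaline phosphatase-positive MC3T3-E1 cells at seven days without osteogenic supplements, consistent with promotion of early osteogenic differentiation. This applies to the coating as a whole. Ion release from the glass is a plausible cause, although the comparison does not isolate it, and mature differentiation or mineralisation would need later markers.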